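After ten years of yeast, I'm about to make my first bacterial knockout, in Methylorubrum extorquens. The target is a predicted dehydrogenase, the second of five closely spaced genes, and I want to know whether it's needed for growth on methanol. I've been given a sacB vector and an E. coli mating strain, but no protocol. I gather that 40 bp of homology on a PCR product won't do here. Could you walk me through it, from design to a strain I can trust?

Aim for an unmarked, in-frame deletion, which should spare the three downstream genes. It works like URA3 pop-in/pop-out, with sucrose replacing 5-FOA. Allow about a month, growing at 30°C on minimal medium with 15 mM succinate so that methanol-negative mutants survive.

1. Design flanks of 500 to 1,000 bp. Retain about ten codons at each end, including the next gene's ribosome binding site and any overlap.
2. Assemble them into the vector, sequence, and transform the mating strain. Check whether it needs DAP or a helper.
3. Mix washed donor and recipient, and spot overnight on nutrient agar.
4. Select on succinate with the vector's antibiotic, usually 50 µg/ml kanamycin. Remove the donor with 50 µg/ml rifamycin if your strain is resistant, or omit DAP for an auxotrophic donor. Colonies take three to five days.
5. Restreak three integrants, grow without antibiotic, and plate dilutions on succinate with 5% sucrose.
6. Patch for antibiotic sensitivity, since sacB mutants also survive sucrose.
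7. Screen about sixteen colonies with primers outside the flanks, expecting many to be wild type. Sequence and freeze two independent mutants.

Compare washed mutant and parent cells on succinate and on 125 mM methanol, then confirm any defect by complementation from a plasmid such as pCM80, alongside empty vector. Test with and without 2 µM lanthanum, because lanthanides switch which methanol dehydrogenase is used and can mask a phenotype. If complementation fails, check the downstream transcripts, since even an in-frame deletion can remove an internal promoter or destabilize the mRNA.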